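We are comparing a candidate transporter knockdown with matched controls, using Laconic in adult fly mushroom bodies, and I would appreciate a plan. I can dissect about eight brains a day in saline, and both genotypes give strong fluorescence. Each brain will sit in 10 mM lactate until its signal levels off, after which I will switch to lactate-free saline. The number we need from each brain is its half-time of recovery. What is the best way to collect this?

Laconic's emission ratio retains relative resting differences in mushroom bodies even after 30 to 45 minutes in ice-cold 4% paraformaldehyde. That helps when many brains must be collected together for a steady-state comparison. Your half-time requires watching lactate leave the same living brain, so ordinary live perfusion imaging is the right choice.

Anchor each brain in the chamber, and keep temperature, pH and flow constant. Excite near 458 nm and collect both emission channels every few seconds through baseline, loading and washout. Correct the background and calculate R = Venus/mTFP separately for each lobe. R should fall during loading and rise during washout, because lactate binding reduces FRET.

Measure the time from the solution switch until R has risen halfway from its loaded value to its final plateau. Check with a dye that the bath exchanges much faster than this, and run a saline-only recording to assess drift. Alternate genotypes through the day and compare one half-time per brain for each lobe. Recovery reflects both export and metabolism, so describe it as clearance.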